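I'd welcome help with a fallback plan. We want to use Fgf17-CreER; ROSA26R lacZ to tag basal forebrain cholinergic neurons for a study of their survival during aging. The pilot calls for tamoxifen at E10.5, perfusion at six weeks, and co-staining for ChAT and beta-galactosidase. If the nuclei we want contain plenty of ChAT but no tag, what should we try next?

Your tag depends on two events weeks apart: a switch thrown in a progenitor, and expression in its mature offspring. When two requirements feed one readout, a negative can't tell you which failed, or whether the cells are simply unrelated. You could discard a useful driver over a late pulse or a quiet reporter.

Blank ROSA26R staining wouldn't place these neurons outside the lineage. Since suitable drivers label most adult forebrain neurons, work on recombination first. Remove any neomycin cassette, and compare E8.5 and E9.5 pulses with yours.

That broad labeling doesn't guarantee cholinergic coverage, however, and ROSA26R seems to skip some Fgf17-lineage neurons. This is unexplained and labs' findings differ, so test it. Cross separately to the neuronal reporter Tau-lox-STOP-lox-mGFP-IRES-nLacZ, and repeat the co-stain with matched age, dosing and sections. If ChAT cells label only there, use Tau for the aging study, and keep ROSA26R for locating progenitors.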